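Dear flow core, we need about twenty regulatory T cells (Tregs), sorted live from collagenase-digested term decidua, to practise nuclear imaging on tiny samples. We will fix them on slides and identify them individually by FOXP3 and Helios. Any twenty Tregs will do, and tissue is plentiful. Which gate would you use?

Sorting by a standard marker profile discards genuine cells that don't fit it, which misleads when the survivors must represent their population. That can happen in decidua, where some Tregs express CD127. For profiling, we would suggest CD25-high CD26-low Tregs and broad CD25-low/intermediate conventional cells, including the PD-1-high FOXP3-negative ones that are probably effectors. Since laboratories disagree, you would check those gates locally.

Your cells, however, need not represent anything. Losing the CD127-positive Tregs cannot make the ones you image any less useful, and you have tissue to spare. Book our ordinary blood panel, gate live CD4+ T cells, and collect the CD25-high CD127-low fraction for your slides.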